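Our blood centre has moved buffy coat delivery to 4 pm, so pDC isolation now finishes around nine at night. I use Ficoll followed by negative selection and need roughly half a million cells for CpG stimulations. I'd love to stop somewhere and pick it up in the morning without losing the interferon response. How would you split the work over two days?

I'd hold the buffy coat overnight and do the whole isolation in the morning. Purified pDCs die quickly without support, so stopping before Ficoll is the simplest option, although any delay can cost some interferon.

1. At 4 pm, leave the bag sealed at 18 to 22°C, gently rocking if possible. Avoid the fridge, which worsens the separation.
2. At 8 am, dilute at least 1:1 in PBS with 2 mM EDTA and run the Ficoll. Add a 10-minute wash at 200 g to remove platelets.
3. Do the negative selection and check purity with CD123 and BDCA-2, since older blood carries over more granulocytes. Half a million pDCs usually needs around 500 million PBMCs.
4. Add CpG straight after isolation, around 1 pm.

Ask when the blood was drawn. If it is already a day old on arrival, run the Ficoll that evening, keep the PBMCs at 4°C in complete medium at about 5 million per mL, and select first thing. If you need an early stimulation, hold purified pDCs at 37°C in 10 ng/mL IL-3, accepting some maturation.

Before switching, split a buffy coat between the old and new schedules and compare yield and IFN-alpha per viable cell.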